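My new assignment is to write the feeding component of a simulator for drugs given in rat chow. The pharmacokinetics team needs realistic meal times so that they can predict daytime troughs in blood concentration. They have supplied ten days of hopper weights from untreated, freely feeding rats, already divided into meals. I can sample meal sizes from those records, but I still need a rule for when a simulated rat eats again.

The troughs will depend on the long pauses, so this rule matters. Multiplying each meal by an average minutes-per-gram figure would send my rat back too soon after a small top-up and keep it away too long after a large meal. The simulator has to remember undigested food and allow for a baseline wait.

I will first reconstruct gut fill in the real records, assuming dx/dt = −k√x. From an empty start after a lengthy pause, each meal leaves x = max(0, √(preceding x) − k × gap/2)² + meal grams. I can select k by how well it predicts intervals withheld from fitting.

Next comes the regression, interval = a + b × x, with random rat intercepts. Day and night get their own coefficients, while x carries across the switch. My simulated rat will update x after eating and draw a positive waiting time around that prediction, retaining the wide observed scatter.

I will compare simulated and withheld pause distributions, then refit at 0.5k and 1.5k to see whether the troughs move. Medicated chow needs its own check, since the drug could change feeding or emptying.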